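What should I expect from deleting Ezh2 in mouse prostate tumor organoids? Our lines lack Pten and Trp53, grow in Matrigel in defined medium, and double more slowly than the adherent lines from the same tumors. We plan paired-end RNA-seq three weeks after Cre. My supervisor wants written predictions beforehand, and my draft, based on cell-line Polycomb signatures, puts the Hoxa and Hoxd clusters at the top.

Your forecast takes a target list from fast-growing, flat cultures and applies it to cells with a different shape, medium and division rate. Such lists don't always travel. Deleting one enzyme that writes a repressive mark can leave islands of that mark behind, and this probably explains why some genes respond in one setting and sit still in another.

For you, the risk is overpredicting Hox induction, then doubting a good knockout when none appears. In KRAS-driven, Trp53-null mouse lung adenocarcinoma, which genes respond depends on the culture system. Hox expression rises in null monolayers but is absent from tumoroids and tumors. The tumoroids retain H3K27me3 at Hox, Sox and Nkx promoters, and lineage genes that lose it, including Foxp2, go up instead. EZH1 may keep pace in slowly dividing cells, but that is unproven, and the evidence comes from one model.

I'd predict, tentatively, that Hox genes silent in your control organoids will stay silent, and that tissue-lineage genes will shift. Treat posterior Hox genes that prostate normally expresses separately, and don't assume that Foxp2 will be your responder.

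To settle it, delete Ezh2 in the adherent lines too, measure S-phase fractions, and compare genotypes within each format. Verify the knockout by EZH2 protein and global H3K27me3, and examine Hox counts before any filtering. If prostate behaves like lung, H3K27me3 mapping in null organoids should show peaks remaining over silent Hox promoters and lost at responding lineage genes.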